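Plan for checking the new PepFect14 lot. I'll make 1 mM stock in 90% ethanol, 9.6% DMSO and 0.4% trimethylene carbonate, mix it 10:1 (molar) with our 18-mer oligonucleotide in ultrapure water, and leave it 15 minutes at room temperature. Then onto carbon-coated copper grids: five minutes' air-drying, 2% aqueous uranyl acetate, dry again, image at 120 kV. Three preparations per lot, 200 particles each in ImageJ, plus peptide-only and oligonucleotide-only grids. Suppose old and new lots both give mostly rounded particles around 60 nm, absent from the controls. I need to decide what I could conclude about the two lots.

Let's list what touches the particles. Ethanol, DMSO and trimethylene carbonate help disperse the peptide and could loosen its assembly, but they are diluted in water and matched between lots. Residues alone would also appear on our peptide-only grid.

Next come carbon and air, which can select, flatten and cluster soft complexes. That may shift the diameter appreciably, so our 60 nm describes dried, adsorbed particles, but both lots face the same bias.

Then we add uranyl acetate, at roughly pH 4 to 4.5, which binds phosphate and could rearrange the complexes. To mislead us, it would have to build the particles or remodel two different populations into one. However, the peptide stays cationic and the backbone anionic at that pH, the stearyl tails still associate, and the complexes are already immobilised when this rapidly fixing stain arrives. Our empty controls also argue against stain precipitates or uranyl-condensed oligonucleotide. Modest distortion is much likelier than wholesale remodelling.

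We could conclude that both lots form complexes with this oligonucleotide of comparable rounded shape and size, about 60 nm under these TEM conditions. The new lot passes that assembly check, while equal purity or delivery activity would be a separate measurement.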